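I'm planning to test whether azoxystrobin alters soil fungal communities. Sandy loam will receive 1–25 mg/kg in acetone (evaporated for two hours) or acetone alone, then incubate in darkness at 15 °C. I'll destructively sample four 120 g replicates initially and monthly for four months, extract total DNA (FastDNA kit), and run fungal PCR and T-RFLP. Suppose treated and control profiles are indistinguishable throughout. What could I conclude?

Let's follow a fungus through this. First it meets acetone, which may kill it if the solvent wets its patch of soil. Both arms share that injury, so it cannot create a treatment difference, but it could leave both carrying the same dead DNA. That is minor if we dose a small portion and mix it in after evaporation, and more serious if we wet all the soil.

Next, azoxystrobin reaches its mitochondria and blocks complex III. A sensitive hypha loses ATP production within minutes to hours and stops growing, but may survive, helped by alternative oxidase. A spore simply stays ungerminated. Both keep their ribosomal genes. If the hypha dies, some of its DNA can persist on soil particles for weeks to months. When we bead-beat the sample, growing, arrested, dormant and dead fungi all supply PCR template.

For the profile to change, then, the victims' DNA must disappear or their competitors must outgrow them. In dark, unfed soil at 15 °C, much of the community is inactive and replacement is slow. Suppose, roughly, that a tenth of the template comes from growing fungi and we arrest half of those. We have halved growth while initially affecting only 5% of the template, spread across many peaks. Four months gives a large die-off or bloom time to show, but substantial inhibition could stay hidden. T-RFLP also reports proportions, so even a broad loss of biomass could leave the pattern unchanged.

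We could conclude only that 1–25 mg/kg caused no detectable change in the dominant fungal total-DNA fingerprint under these conditions. We could not conclude that the living community was unaffected. To test that, we should add RNA-based profiles, ideally of short-lived ITS precursor transcripts, and a fungal growth measure such as labelled acetate incorporation into ergosterol, sampling in the first days as well as monthly and including solvent-free soil.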